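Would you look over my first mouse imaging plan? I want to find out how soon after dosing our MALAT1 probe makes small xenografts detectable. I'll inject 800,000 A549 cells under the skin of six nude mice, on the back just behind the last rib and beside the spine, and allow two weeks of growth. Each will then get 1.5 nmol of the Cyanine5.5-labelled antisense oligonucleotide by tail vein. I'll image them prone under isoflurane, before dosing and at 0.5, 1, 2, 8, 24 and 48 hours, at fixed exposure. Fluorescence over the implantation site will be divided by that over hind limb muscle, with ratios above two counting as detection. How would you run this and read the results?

The camera responds to any Cyanine5.5 within several millimetres of the skin, so I first ask what lies under this site. Just behind the last rib and beside the spine is the kidney, only a few millimetres deep in a prone mouse. An oligonucleotide of roughly 7 kDa and its labelled fragments are filtered and retained by the proximal tubules, beginning within minutes and potentially persisting for days.

A two-week tumour from 800,000 A549 cells will probably be only a few millimetres across. The kidney is larger and could hold roughly ten or more times as much dye per gram, so attenuation by the body wall is unlikely to hide it. With no tumour at all, I would expect this site to exceed twice the limb signal, probably at the first scan.

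Could the cell injection itself leave leaky, inflamed tissue? It would need to double the local signal, and a needle track should have healed after two weeks, so I would discount that.

As planned, I would expect apparent detection at 0.5 hours that mainly reflects the kidney. I would instead implant over the shoulder, away from kidneys, liver and bladder, and compare with the opposite shoulder, keeping your time points. I would also dose tumour-free mice and call detection at the first time the ratio exceeds both two and their range. A scrambled probe would test MALAT1 dependence. If the mice are already implanted, I would use side views, compare with the opposite flank, and image excised tumours and kidneys separately, although 48-hour dissection cannot validate early detection.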